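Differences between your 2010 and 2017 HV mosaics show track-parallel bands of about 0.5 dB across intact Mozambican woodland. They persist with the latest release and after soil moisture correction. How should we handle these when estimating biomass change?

I would treat the bands as acquisition artefacts and build multi-year composites that downweight the passes responsible. They are too big to ignore, since 0.5 dB is about 12% in power and usually at least that in biomass. Soil moisture correction can leave them behind, probably partly because JAXA has already adjusted the strips, and plain averaging only dilutes them.

First overlay the date and incidence angle layers. Steps at date boundaries point to moisture, season or calibration differences between passes. Ramps across strips point to viewing geometry, since ALOS and ALOS-2 follow different tracks.

Then take 2007 to 2010 and 2015 to 2018, checking that the years use different acquisitions.

1. Calculate annual percentage change for all 16 early and late pairs, at 1 ha in linear power.
2. In a window about 240 km across track by 90 km along, split each map into path combinations by days between acquisitions.
3. For each segment, calculate the first and third quartiles of change and the fraction of wooded pixels (above 10 Mg C/ha) exceeding the all-pair median. Flag it if any falls outside that window's 10th to 90th percentiles across segments and pairs.
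4. Shift the window by thirds, masking areas from a pair if flagged in over half their windows.
5. Average each period's backscatter and dates, weighting each year by its surviving pairs. Convert to biomass, subtract and divide by each pixel's interval.

Check that seams fade over stable woodland, ideally to within 0.1 to 0.2 dB, in both sparse and dense cover, and that known clearings remain. Vary the window and percentiles, as they may need tuning. Composites can miss brief disturbances, and screening cannot detect bias shared by a whole period.

If bands survive, or you need those exact years, select stable woodland using Landsat history, fire records and distance from roads. Subtract its median dB difference for each strip combination, adjusting towards your calibration year and checking on withheld areas. Add an incidence angle term for ramps, or fit a gain and offset in linear power if the offset varies with cover. This also removes shared growth, so report change relative to that woodland unless remeasured plots or repeat lidar anchor it.

Either way, treat residual error as correlated within strips, and report totals with and without correction. Failing that, composite several late dry season scenes per period, or report only clearance and heavy degradation, describing subtle change as unresolved.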